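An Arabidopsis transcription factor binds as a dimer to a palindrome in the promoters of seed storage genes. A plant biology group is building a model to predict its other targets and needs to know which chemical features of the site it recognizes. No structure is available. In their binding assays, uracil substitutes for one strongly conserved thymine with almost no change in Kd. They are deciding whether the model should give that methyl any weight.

Binding free energy is RT ln Kd, so a Kd reflects everything that happens on binding. Suppose that the methyl supplies stabilization M, and that removing it permits a rearrangement which recovers an amount R. Then

RT ln[Kd(U)/Kd(T)] = M − R.

A result near zero shows only that M and R are similar. Both could be zero, or both could be around 1 kcal/mol. We need another estimate of M and a way to notice rearrangement, which leads to these steps.

1. Obtain a second pair differing by the same methyl. Cytosine and 5-methylcytosine provide it, so prepare T:A, U:A, C:G and 5-methyl-C:G duplexes. Allow about 60 base pairs for footprinting, and alter just one half-site.
2. Determine every Kd in replicate. If weak complexes fall apart in gels, let those duplexes compete against the labeled natural site.
3. Evaluate the expression above and RT ln[Kd(C)/Kd(5-methyl-C)], using 0.59 kcal/mol for RT at 25 °C. Compare each with its error. Recovery available to uracil need not be available to cytosine, so the second value can expose M.
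4. Look for rearrangement by cutting the T, U and methylcytosine duplexes with DNase I, each labeled at one end of one strand. First compare protein-free lanes for effects of the base itself, then saturated lanes for additional differences. Protection of the untouched half-site verifies occupancy.
5. Combine the evidence. An altered uracil complex means that R cannot be assumed zero. Methylcytosine rescue with a native footprint supports weighting the methyl. Two null estimates with specific binding and matching patterns argue against an important contact. If neither cytosine duplex binds specifically, other necessary groups may have been lost, and failed rescue is uninformative.

R is inferred from very limited evidence, and DNase I misses some rearrangements. Methyls also affect DNA shape, so rescue does not prove touching, particularly at the palindrome's center.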